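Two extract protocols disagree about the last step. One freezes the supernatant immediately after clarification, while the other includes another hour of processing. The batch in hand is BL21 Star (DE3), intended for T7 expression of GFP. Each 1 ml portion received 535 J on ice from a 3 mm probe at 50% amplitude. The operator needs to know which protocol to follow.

Check the sonication dose by dividing joules by suspension volume. The extra hour, a 37°C run-off followed by a second spin, helps this strain when excessive sonication, around 1,070 J/ml with this setup, has reduced its activity. This batch received 535 J/ml, essentially the optimum of 540 J/ml, so there is no such loss to repair. Follow the shorter protocol as usual. Keep the clarified supernatant cold, divide it into aliquots, and flash-freeze them without further incubation.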